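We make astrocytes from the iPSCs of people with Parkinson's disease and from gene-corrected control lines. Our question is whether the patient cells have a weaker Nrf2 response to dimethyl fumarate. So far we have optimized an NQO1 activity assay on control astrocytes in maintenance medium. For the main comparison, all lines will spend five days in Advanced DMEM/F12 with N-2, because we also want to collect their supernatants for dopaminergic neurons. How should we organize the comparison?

Test your collection medium against Neurobasal/B-27 and maintenance medium before comparing genotypes. In primary human astrocytes, Advanced DMEM/F12-based neuronal medium can raise resting Nrf2 activity, and in co-culture it can leave Keap1-directed drugs with no effect. If your cells behave similarly, both genotypes will show roughly 1-fold induction, and a real defect could disappear. The evidence comes from small experiments on one commercial source of primary cells, so you need to check it in iPSC-derived astrocytes.

1. Seed one patient line and its corrected partner at the density intended for collection. Hold each in the three media for five days.
2. About 30 hours before harvest, add 40 µM dimethyl fumarate or vehicle. Run lysate dilutions so that all NQO1 measurements fall in the linear range.
3. For each line, work out B, the vehicle activity in a candidate medium divided by that in maintenance medium. Also work out F, the drug-treated activity divided by vehicle activity in the same medium. Keep the underlying activities, because F alone cannot distinguish a weak responder from a cell that is already induced.
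4. Suspect saturation wherever B is high and F approaches 1. Test whether the extra baseline depends on Nrf2 by comparing Nrf2 siRNA with a non-targeting control.
5. Respond to saturation by moving to another base before altering supplements or adding differentiations. The effect does not require cAMP, GDNF or neurons, and no single ingredient has been identified.
6. Adopt a medium that keeps B near 1 in both lines and preserves F in the corrected line. Neurobasal/B-27 is the most promising, though that judgment rests on primary astrocytes alone with 20 mM added KCl.
7. Confirm induction under your final collection conditions and check that the recipient neurons differentiate in that medium. Then size the genotype comparison using the response and variability you observe.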